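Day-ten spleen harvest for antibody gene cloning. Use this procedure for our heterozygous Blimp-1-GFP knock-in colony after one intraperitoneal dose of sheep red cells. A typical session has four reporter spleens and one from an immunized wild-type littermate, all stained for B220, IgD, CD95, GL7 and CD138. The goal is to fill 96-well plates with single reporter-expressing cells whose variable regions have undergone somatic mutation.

The brightest GFP cells trail downward out of the GL7-positive cloud, apparently because GL7 is lost during plasma cell differentiation. That tail contains mutated cells that a standard germinal center gate throws away.

1. Gate B220-positive, IgD-low, CD95-positive cells with GL7 left open, so the tail stays in view.
2. Plot GL7 against GFP and set positivity from the littermate's germinal center cells, which show background fluorescence. Split the 1.5 to 2 positive logs into dim and bright. CD138 helps because it marks mainly bright cells.
3. Sort GL7-positive dim, GL7-positive bright, and GL7-low or negative bright cells. All three have typical germinal center mutation loads.
4. Leave GL7-negative dim cells out of production plates. They are mostly germline, which is why merely deleting the GL7 gate fails.
5. Omit B220-intermediate, CD138-positive plasma cells, which are bright but largely unmutated on day ten. Record B220, CD95 and CD138 index values, since the GL7-low bright fraction can touch this population.
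6. Never reject on CD138 alone or by light or dark zone. Late germinal center cells express CD138, dim cells span both zones, and bright cells may fit neither.
7. Deposit cells directly for PCR, because only about one bright cell in fifty will clone on feeders.
8. Fill a check plate from every fraction, including both rejects, since kept cells cannot reveal what was missed. Add follicular B cells to measure error and GFP-negative germinal center cells as the mutated standard.
9. Score in-frame sequences without premature stops, using bases of quality 30 or higher to limit false calls. Compute 100 × germline mismatches ÷ bases assessed, and keep fractions where most cells exceed background.

Step 4 has the least evidence behind it, so do not skip the check plate. Mutation proves neither origin nor antigen binding. Revalidate if the reporter, tissue, antigen or schedule changes.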